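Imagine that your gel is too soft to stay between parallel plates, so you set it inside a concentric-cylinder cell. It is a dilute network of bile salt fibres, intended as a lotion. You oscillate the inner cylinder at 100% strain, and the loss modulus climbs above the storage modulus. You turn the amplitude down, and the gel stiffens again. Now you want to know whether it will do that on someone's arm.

You cannot tell yet. In a cup, just as between plates, flowing does not mean that the fibres have been destroyed. A gel that heals beautifully here might lose most of its stiffness at several hundred percent, and rubbing easily gets there.

So refill the cell, take a baseline, and repeat at 700%, keeping your timings and linear probe unchanged. Quote both recoveries as percentages of their unsheared moduli, and judge the lotion chiefly by the harsher run. Check for slip with roughened cylinders, and remember that 700% is only a lightly tested starting point.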